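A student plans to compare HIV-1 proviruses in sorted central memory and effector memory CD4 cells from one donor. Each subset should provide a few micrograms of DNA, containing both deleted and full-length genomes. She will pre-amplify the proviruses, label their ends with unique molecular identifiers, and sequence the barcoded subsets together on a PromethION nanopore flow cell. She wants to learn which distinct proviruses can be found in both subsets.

**Should she separate each subset's DNA into long and short fractions?**

No. Fractionation sacrifices scarce template to prevent a takeover by short products that she need not expect. Four ten-cycle PCR rounds with cleanups provide enough DNA for nanopore sequencing and preserve bands from 700 bp to 10 kb. Sorting the cells and barcoding the libraries do not change that.

**How should she carry out the amplification?**

She should pre-amplify 500 ng portions for six cycles with LongAmp Taq, clean up, tag in two cycles, and clean again. She then runs the four rounds with universal primers and ten-minute extensions at 65°C. Between rounds, she purifies with 1.0× beads and moves 10 µl of the 30 µl eluate into fresh mix.

**How does she identify shared proviruses?**

She groups reads by identifier pair, removes chimeric pairings, and builds consensuses from groups of at least 15 reads. After merging duplicates within each subset, she ignores read counts, which reflect unequal amplification, and reports sequences recovered from both subsets as shared.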